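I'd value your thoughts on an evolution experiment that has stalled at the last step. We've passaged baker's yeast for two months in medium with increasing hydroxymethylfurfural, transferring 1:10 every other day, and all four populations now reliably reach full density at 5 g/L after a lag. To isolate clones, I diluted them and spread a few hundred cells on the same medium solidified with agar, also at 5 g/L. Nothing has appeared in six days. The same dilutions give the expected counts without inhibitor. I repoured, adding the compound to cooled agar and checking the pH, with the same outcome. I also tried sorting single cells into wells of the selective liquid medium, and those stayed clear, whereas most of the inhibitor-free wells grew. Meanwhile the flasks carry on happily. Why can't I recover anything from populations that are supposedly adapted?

Most likely your populations tolerate 5 g/L only collectively. Yeast reduces HMF to a less toxic alcohol, and a 1:10 transfer supplies enough cells to clear it during the lag and then grow. A lone cell can't do that, which explains both the plates and the wells. You may well have selected faster detoxification without selecting for single-cell growth at that dose.

Freeze the populations now, then isolate clones on inhibitor-free agar. Heritable adaptation should survive that brief growth. Pick 12 to 24 per population, preculture them identically, and test them at 5 g/L at your usual transfer density, alongside the ancestor and the evolved populations. Rank them by lag, and retest the best.

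To confirm the explanation, inoculate selective medium with a tenfold dilution series. The lag should lengthen until growth fails. HMF absorbance near 284 nm in diluted supernatant, corrected for the medium, should also fall before growth takes off.

If no clone matches its population, preculture with 1 to 2 g/L HMF to check for induced tolerance, then try mixtures of clones. For selective isolation, plate on 1, 2, 3 and 4 g/L and use the highest that gives colonies. If single-cell resistance is the goal, continue evolving with much smaller inocula, starting at a lower dose.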